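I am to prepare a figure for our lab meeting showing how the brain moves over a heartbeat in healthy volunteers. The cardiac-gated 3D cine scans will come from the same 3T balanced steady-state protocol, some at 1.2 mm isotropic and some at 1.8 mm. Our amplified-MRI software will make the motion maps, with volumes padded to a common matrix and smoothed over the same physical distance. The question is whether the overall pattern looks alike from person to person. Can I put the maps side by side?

I should go ahead and show them together. The processing already planned is enough for this job.

Mixed voxel sizes do make me pause, because 3D q-aMRI gives larger displacements in human brain cine when voxels are coarser than about 1.8 mm. It is easy to assume that big voxels would just blur the movement down, yet they read higher, even after matrix and physical smoothing are matched. If someone handed me 2.5 or 3.0 mm maps, I would keep them apart from the finer ones, since the protocol difference could look like stronger pulsation.

My two sizes, though, are 1.2 and 1.8 mm, and motion fields are visually consistent across that range. These are healthy volunteers on the sequence and field strength where that holds, and I am only comparing the look of the patterns. Agreement would not prove the millimetre values accurate, so the legend will say apparent displacement.

I will select matching planes and cardiac phases, note the voxel size under each panel, and assemble the figure as requested.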